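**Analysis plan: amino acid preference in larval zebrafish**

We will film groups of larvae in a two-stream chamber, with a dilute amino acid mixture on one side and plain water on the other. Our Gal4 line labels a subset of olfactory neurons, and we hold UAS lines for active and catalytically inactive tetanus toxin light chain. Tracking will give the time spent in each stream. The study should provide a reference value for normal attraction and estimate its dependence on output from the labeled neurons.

**Reference group.** Normal attraction will be measured in larvae carrying the active UAS construct without Gal4. In flies, expressing inactive toxin can partly impair attraction, so using it as the reference risks an underestimate. Whether this happens in our fish is unknown, and the design will test it.

**Design.** We will select the concentration from a dose-response curve in reference larvae. Reference, inactive-toxin and active-toxin fish will be tested concurrently in matched backgrounds, along with Gal4-only fish.

**Estimates.** Each chamber run is one replicate, scored as (stimulus time − water time)/total time. The three group means are B, I and T, respectively. We will give Tukey intervals for the total deficit (B − T), the cleavage-independent loss (B − I), and the loss from synaptic block (I − T), which assumes comparable expression.

**Reporting rules.** B will remain the reference value whatever the outcome. An intermediate I will be reported as possible nonspecific impairment. If I and T are similarly reduced, we will not attribute the loss to silencing. A nonsignificant B − I alone will not count as equivalence.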